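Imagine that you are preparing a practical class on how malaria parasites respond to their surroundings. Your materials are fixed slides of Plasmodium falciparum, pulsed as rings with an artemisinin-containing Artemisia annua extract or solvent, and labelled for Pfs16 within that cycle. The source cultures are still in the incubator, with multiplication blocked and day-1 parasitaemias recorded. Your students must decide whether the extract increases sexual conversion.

Give them day-4 Giemsa smears as well. Artemisinin's relative, dihydroartemisinin, can raise Pfs16 positivity in exposed rings without producing more developing gametocytes. That rests on little evidence, and we do not know whether extracts share the effect, so have the class compare both readouts.

They should count only plainly D-shaped or elongated gametocytes and calculate, for each culture, 100 × day-4 gametocytaemia / day-1 parasitaemia. That is their conversion percentage. If the extract raises only the antibody score, the correct answer is that more cells carry the marker and extra conversion remains unproven.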